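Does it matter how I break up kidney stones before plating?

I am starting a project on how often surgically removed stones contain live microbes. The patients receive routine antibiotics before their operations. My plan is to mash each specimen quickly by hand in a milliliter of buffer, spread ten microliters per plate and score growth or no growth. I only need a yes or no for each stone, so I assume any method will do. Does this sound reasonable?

Best answer: A quick manual grind is the customary choice, but it leaves chunks that probably keep surviving organisms trapped. That affects even a yes-or-no result. Your plate sees a hundredth of the suspension, and colonized stones may supply only one to ten colonies. Release somewhat fewer cells and you score zero. Plan on brief grinding missing something like one positive stone in four, though the evidence is thin and longer grinding might narrow the difference.

Use a bead beater instead. Weigh the fragment, add metal beads and 1 mL of sterile buffer in a reinforced tube, and give it a single 15-second run near 8,000 rpm. Aim for the shortest run that leaves a slurry. Killing does not seem to outweigh the extra release at that duration.

Put 10 µL each on blood and MacConkey agar, and allow 48–72 hours at 37°C in 5% carbon dioxide. Identify even lone colonies, checking them against blanks and the patient's urine isolates. You can measure your own gain by processing randomized, equal-mass portions both ways.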